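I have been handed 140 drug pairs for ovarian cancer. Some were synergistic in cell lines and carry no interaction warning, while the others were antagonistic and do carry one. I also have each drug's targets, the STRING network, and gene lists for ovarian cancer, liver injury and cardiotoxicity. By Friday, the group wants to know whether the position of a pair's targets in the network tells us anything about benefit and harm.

My first instinct is to calculate shortest-path separation and call pairs near toxicity genes risky. That would probably condemn the wrong group, because synergistic, unflagged pairs tend to sit closer to both disease and toxicity genes. More numerous or more central targets might explain this. That is untested, so I'll check against degree-matched random target sets of equal size.

What I need is a measure of which genes the targets preferentially reach. I'll keep edges scoring above 400, spread p₀ evenly over each pair's pooled targets, and iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix. After sorting the non-seed probabilities, I'll keep genes above the elbow, the point farthest from the line joining the endpoints. Then I'll run positive-tailed preranked enrichment against each list of 5–500 genes and compare normalized scores by rank-sum test, looking in both directions.

I expect higher ovarian cancer enrichment among synergistic pairs and higher liver injury enrichment among flagged ones. Cardiotoxicity may stay reversed, so I'll inspect its overlap with the cancer genes. My report must also say that these groups confound synergy with safety.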